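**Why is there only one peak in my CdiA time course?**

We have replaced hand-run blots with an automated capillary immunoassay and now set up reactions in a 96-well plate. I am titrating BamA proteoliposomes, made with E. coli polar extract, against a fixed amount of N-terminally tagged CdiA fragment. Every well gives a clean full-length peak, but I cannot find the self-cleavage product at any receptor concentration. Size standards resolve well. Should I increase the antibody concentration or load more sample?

Change the lipid first, because there is probably no product to detect. Extract is fine for BamA-assisted barrel folding, but CdiA is thought to bind BamA and then enter the membrane on its own. Neither extra receptor nor a more sensitive detector is likely to compensate for an unsuitable bilayer.

Remake the vesicles with DMPC (14:0 PC), using about 600 lipids per BamA. Saturated 10- and 12-carbon PCs work less well, and you should expect nothing from longer chains, unsaturated PC, or short-chain PE or PG.

Start with wells containing about 2.5 µM BamA and 1 µM CdiA fresh from urea, alongside wells with the same amount of protein-free DMPC. Keep the whole plate at 25 °C, as this lipid melts only about a degree lower. Over four hours, calculate product peak area divided by product plus full-length area.

Thin PC does allow some receptor-independent cleavage, but think of a tenth, compared with well over half when BamA is present. Only one construct underlies that guidance, so verify the separation with yours before resuming the titration.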